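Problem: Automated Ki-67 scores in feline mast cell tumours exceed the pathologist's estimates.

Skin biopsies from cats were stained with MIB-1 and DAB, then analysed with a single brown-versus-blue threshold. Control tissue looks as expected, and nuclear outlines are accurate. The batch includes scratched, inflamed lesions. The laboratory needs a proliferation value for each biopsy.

Likely cause: Such scores arise when granulocytes acquire weak nonspecific colour and the software adds them to the positives. Dividing by area leaves them counted.

Action: Look for pale brown granulocytes marked positive on the overlay. If present, grade nuclei by intensity and report only strong nuclei per mm² of tumour as the main score. Try values below 70 (0 darkest, 255 lightest), then tune to exclude granulocytes while preserving obvious tumour labelling.

Limits: This approach comes from dogs and is not proven tumour-specific. Verify against hand counts, and mark heavily inflamed biopsies as unreliable.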